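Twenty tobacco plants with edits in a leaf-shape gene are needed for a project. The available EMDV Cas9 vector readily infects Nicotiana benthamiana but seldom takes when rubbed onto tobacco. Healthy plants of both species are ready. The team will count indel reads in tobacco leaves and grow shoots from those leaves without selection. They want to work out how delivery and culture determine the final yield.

Leaf editing, L, is roughly the infected cell fraction multiplied by editing within those cells, so spread matters. Although source-sink reasoning favors tobacco on top, tobacco rootstocks give roughly triple the editing, probably through wider infection. Therefore, graft N. benthamiana onto tobacco, heal for seven days, and inoculate the scion.

Sequencing samples all cells, whereas regeneration apparently favors uninfected ones, leaving an edited plant fraction near L/2. Obtaining K edited plants thus takes 2K/L regenerants, plus spares. For K = 20 and L = 0.5, that is 80. Both factors rest on limited evidence, so genotype early shoots.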